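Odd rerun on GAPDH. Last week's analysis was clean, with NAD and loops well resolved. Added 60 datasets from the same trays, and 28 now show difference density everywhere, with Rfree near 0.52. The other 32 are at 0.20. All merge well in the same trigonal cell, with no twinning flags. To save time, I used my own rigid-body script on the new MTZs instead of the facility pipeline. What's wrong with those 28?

Those 28 are almost certainly indexed differently from your model. Trigonal lattices allow alternative indexing choices with identical cells and equally good merging statistics, and processing picks one arbitrarily. The facility pipeline probably matched them to a reference, which rigid-body refinement can't do. A roughly even split with random-level Rfree is just what two choices would give.

There's no need to reintegrate:

- Run each new MTZ through POINTLESS with a good dataset from last week as reference, using `pointless hklin new.mtz hklref good.mtz hklout fixed.mtz`.
- Check the chosen operator. For point group 321, expect -h,-k,l or an equivalent, and the same applies to 312. Point group 3 has four choices on a primitive lattice and two in R3, so let the program test them.
- Copy last week's free flags across after reindexing, so every dataset shares the same test set.
- Rerun refinement from the original model, discarding the coordinates and maps from the failed runs.

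Try one bad dataset first. Rfree should drop to about 0.20, with the NAD density restored. If it doesn't, compare its space group with that of a good file, since the wrong screw axis or enantiomorph, such as P3121 for P3221, also merges perfectly well. Failing that, run it through the facility pipeline or molecular replacement.

Keep the POINTLESS step at the top of your script, as it only takes seconds.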